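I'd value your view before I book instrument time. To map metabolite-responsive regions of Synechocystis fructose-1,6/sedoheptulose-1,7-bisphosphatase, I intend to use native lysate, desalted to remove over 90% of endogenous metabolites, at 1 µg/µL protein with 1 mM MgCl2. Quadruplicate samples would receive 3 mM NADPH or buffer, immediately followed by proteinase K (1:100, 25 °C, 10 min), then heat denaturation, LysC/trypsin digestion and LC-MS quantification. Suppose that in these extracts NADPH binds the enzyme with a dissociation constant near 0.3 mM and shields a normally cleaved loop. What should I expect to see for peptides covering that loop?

The thing I notice is that desalting removes small molecules but leaves the enzymes, so your lysate could oxidise NADPH, and NADP+ might then be responsible for any change. How much could it really convert? At 1 mg/mL protein, removing half of 3 mM in ten minutes needs 0.15 µmol/min per mg. With electron acceptors and co-substrates largely gone, you mostly have slow oxidation by oxygen, which I'd roughly put ten times or more below that. There's also no preincubation, and proteinase K is cutting from the start. Even losing a generous 10% would leave 2.7 mM NADPH, well in excess over any product, so turnover won't change the answer.

With a Kd of 0.3 mM, occupancy is 3/3.3, or about 91%, and still 90% after that loss. The loop should therefore be protected throughout the digestion.

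Fully tryptic peptides spanning the proteinase K site should be more abundant with NADPH than with buffer, while semi-tryptic peptides ending at that site should be less abundant. The size of the rise depends on how much is cut in the control: if half the loop is normally cleaved, it can be at most about twofold. The semi-tryptic fall may be larger, though those peptides aren't always detected. Peptides elsewhere should stay roughly level unless binding also alters conformation there. Quadruplicates are reasonable for seeing this, so I'd book the time.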